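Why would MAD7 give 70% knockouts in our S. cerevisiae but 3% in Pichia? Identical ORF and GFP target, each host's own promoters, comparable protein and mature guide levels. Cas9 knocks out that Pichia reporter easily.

My best bet is the nuclear localization signal (NLS), especially if your ORF ends in SV40. That signal works for Cas9 in Pichia but often serves MAD7 poorly, and total protein levels won't reveal how much reaches the nucleus. Cas9's success shows that the reporter can be disrupted, but not that MAD7 cuts it well.

1. The NLS may not suit MAD7 in this host. Replace it with one C-terminal NLS from Pichia's own Set7 protein, which can raise editing tenfold or more. The best signal depends on the coding sequence, so compare old and new side by side. If you then recode, try human-codon versions with both signals, since Pichia optimization can reduce editing and transformant numbers.

2. Cutting may be too slow to outrun accurate repair. S. cerevisiae repairs breaks poorly without a donor, so cutting enriches for edited survivors, whereas Pichia readily rejoins ends. Extend selective outgrowth by two or three days at 30°C, and try three more guides with TTTV PAMs, including a pair to delete a segment. CTTN PAMs barely work in Pichia.

3. Chromatin may hide this particular site in Pichia. Target next to the successful Cas9 site.

Start with the NLS swap, keeping the guide and promoter fixed and scoring 40 to 70 random transformants per construct. If editing stays low, deep sequence the target from pooled transformants before and after outgrowth, with the new guides alongside. Accumulating indels suggest slow editing, frequent deletions from two individually poor guides suggest accurate repair, and one excellent guide suggests a site effect. If all fail, check localization with a tagged version. Look for in-frame edits too, and score fluorescence after restreaking, since mosaic colonies hide knockouts.

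If nothing helps, use Cas9, or try LbCas12a if you need that PAM.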